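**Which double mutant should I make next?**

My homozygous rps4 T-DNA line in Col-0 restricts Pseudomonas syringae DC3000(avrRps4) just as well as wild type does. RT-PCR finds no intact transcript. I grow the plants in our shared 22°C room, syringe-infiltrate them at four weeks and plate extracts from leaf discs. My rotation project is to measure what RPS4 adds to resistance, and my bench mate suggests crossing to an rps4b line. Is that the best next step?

**Best answer:** Before spending months on a cross, repeat the assay at 24°C. A Columbia plant without RPS4 can be normally resistant at 22°C yet completely susceptible two degrees higher. Its backup defenses give out at a lower temperature than RPS4 does, and part of that backup comes from SNC1, a resistance gene specific to Columbia. More replicates in your current room would probably give you the same null.

1. Sow both genotypes at 22°C and 24°C, and infect them at the temperature at which they grew. Consecutive runs are fine if you have only one chamber. Don't jump to 28°C, because Col-0 itself becomes susceptible.
2. Put a logger level with the leaves, as a small error in the chamber display could decide your result. Keep both runs at 70% humidity, with eight-hour days at the same intensity within 90–140 µmol photons/m²/s.
3. Infiltrate four-week-old plants at 5×10⁴ CFU/mL, testing each genotype with both the avrRps4 and empty-vector strains. Plate on days 0, 2 and 4.
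4. Work out protection = mean log10 CFU(empty vector) − mean log10 CFU(avrRps4). Wild-type protection minus mutant protection is what RPS4 uniquely adds at that temperature.
5. Read the controls. Strong, equal protection suggests a backup is still active, so go slightly warmer. An unprotected wild type means too much heat or a failed assay. Poor empty-vector growth in the mutant points to raised basal defense.
6. Repeat independently, and label each result with its accession and temperature.

If you then want to identify the backup, consider snc1 loss-of-function crosses as well as rps4b. Test wild type, both singles and the double at both temperatures. Expect SNC1 to explain only part of the effect.

The 24°C recommendation rests on one lab's work, and others report mixed outcomes, so treat your first pair of runs as a check that it applies to you.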